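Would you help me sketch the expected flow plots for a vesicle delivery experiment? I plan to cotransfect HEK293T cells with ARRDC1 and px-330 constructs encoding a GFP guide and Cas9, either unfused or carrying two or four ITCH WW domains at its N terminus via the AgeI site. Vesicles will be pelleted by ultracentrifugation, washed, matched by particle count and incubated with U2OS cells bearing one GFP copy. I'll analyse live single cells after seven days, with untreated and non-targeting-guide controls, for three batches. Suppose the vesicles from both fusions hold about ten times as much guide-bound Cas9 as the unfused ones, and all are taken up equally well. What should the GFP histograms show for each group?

With ten times the cargo and equal uptake, both WW fusions should produce more GFP-negative cells than unfused Cas9. Each cell has one GFP copy, so a disabling edit switches it off, and seven days is enough for existing GFP to decay and dilute.

Could the WW domains impair Cas9 enough to cancel that advantage? They would have to remove roughly 90% of its activity. That is unlikely, because WW domains are small and fold independently, Cas9 generally tolerates N-terminal fusions, and your fusions bind guide, which argues against gross misfolding.

Sketch a single bright peak for the untreated and non-targeting controls, with only a trace of negative cells. Unfused Cas9 should look similar, perhaps with a small extra negative population. For both fusions, draw a reduced bright peak in the same position and a distinct second peak near autofluorescence. The negative fraction depends on dose and may well be a minority, but it should be similar for two and four WW domains and clearly above that for unfused Cas9.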